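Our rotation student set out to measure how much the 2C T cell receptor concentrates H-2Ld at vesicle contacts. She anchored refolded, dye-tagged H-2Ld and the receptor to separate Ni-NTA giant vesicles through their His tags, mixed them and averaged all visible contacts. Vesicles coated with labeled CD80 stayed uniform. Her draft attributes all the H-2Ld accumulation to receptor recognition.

The draft needs an H-2Ld-only sample. Uniform CD80 says nothing about this ligand, because refolded, labeled class I MHC can pull vesicles together and accumulate where CD80 does not. That finding has just one laboratory behind it, so measure it for this batch at unchanged loading. Using background-corrected means, divide each contact's signal by the total of its two free-membrane signals. Values above 1 without receptor reveal self-binding. Then repeat the mixture with distinguishable populations, and report ligand–receptor contacts separately from ligand–ligand contacts, with the receptor-free value alongside.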